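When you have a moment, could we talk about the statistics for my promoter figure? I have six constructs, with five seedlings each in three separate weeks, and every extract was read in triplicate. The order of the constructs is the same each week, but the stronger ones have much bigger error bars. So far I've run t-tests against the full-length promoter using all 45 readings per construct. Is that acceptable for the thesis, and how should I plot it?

Not as it stands, because triplicate readings aren't independent and make your p-values too small. Average them to get one value per seedling, then take logs, since your spread grows with the mean.

I'd average those logs for each construct in each week and run an ANOVA on the 18 means, with construct as the factor and week as a block. Follow with Dunnett's test against the full-length promoter, and report fold changes with 95% confidence intervals.

Plot the 15 seedlings per construct as faint dots on a log axis, coloured by week, with the three weekly means as larger symbols. State in the legend that there were three independent experiments of five seedlings each. The consistent ranking is encouraging, and you shouldn't need new data.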